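A hasty reader would call a compound inactive if it failed to boost prostaglandin's induction of repair stem cells in settled gut organoids. Yet it may work one day after passaging, probably by prolonging the activity of YAP, a regulator that soon subsides. An ability that depends on a second signal is invisible without it.

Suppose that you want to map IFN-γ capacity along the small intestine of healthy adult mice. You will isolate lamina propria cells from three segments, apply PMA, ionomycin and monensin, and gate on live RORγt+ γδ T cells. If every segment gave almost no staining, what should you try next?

This assay judges capacity under one stripped-down condition, so any response needing an extra cue will be missed. Like settled organoids, these cells lack an enabling signal, and capable segments would be scored as empty. Here you must supply the signal instead of catching it early. IL-23 works, probably because the cells retain its receptor. IL-12, the customary choice, reveals fewer producers, mainly missing those that also make IL-17.

1. Prime with mouse IL-23 at 40 ng/mL for 3 hours at 37°C, without monensin.
2. Add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL) for 3.5 hours.
3. Stain for IFN-γ, IL-17A and RORγt.
4. Sum single and double IFN-γ producers, and subtract the monensin-only percentage.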